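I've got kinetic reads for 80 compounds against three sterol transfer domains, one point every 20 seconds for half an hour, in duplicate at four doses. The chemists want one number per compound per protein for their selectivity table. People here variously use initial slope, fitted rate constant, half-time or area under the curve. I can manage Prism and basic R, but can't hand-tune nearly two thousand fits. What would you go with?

I'd fit a rate constant to each well automatically, then give the chemists percent inhibition at one common dose. Rate constants tolerate differences in signal amplitude, and four doses rarely support reliable IC50s.

1. Check that each protein's DMSO controls roughly follow a single exponential, and get their plateau for each plate.
2. Fit all wells in R with nlsLM from minpack.lm, using control estimates as starting values and tryCatch to flag failures. Fix the plateau at the control value, because slow traces cannot define their own. This assumes compounds leave fluorescence alone, so flag wells with abnormal starting signals.
3. Calculate inhibition as 100 × (kDMSO − kcompound)/(kDMSO − kblank), using protein-free blanks from the same plate.
4. Report the duplicate mean at the dose that best spreads the compounds, keeping it the same for all three proteins. Use the other doses to check for a sensible trend.
5. Inspect only failed fits, odd starting signals, traces whose rolling slope peaks late and duplicates differing by more than about 20 percentage points.

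Aster domains premixed with steroids can lag and then accelerate, probably as compound moves into the membranes. Exponential fits and initial slopes then overstate sustained inhibition. Mark any lagging entries, footnote their steepest slope and lag, and retest with compound added to liposomes two minutes before protein.

If controls are not exponential or never approach a plateau, use initial slopes over a fixed early window for each protein, again excluding lagging traces. Half-time adds nothing to the rate constant, and area under the curve understates inhibition of faster proteins, creating false selectivity. Retest apparently selective compounds at eight to ten doses, with matched addition order and lipid concentration, before quoting fold selectivity.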